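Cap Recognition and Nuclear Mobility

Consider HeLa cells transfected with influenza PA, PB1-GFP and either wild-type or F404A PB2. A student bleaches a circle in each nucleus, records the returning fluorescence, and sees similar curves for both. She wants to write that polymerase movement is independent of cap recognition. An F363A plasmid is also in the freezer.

Her conclusion requires proof that her F404A construct is defective, since in some laboratories it retains full cap-dependent activity. She should assay direct cap binding and cap-dependent transcription beside wild type.

She should also isolate complexes through PB1 and quantify endogenous serine-5-phosphorylated RNA polymerase II per complex. F404A ordinarily preserves this interaction, but each cell type needs checking. F363A is a poor substitute because, despite normal trimer formation, it loses most of this interaction. Its roughly fourfold greater mobility therefore cannot be assigned to lost cap recognition.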